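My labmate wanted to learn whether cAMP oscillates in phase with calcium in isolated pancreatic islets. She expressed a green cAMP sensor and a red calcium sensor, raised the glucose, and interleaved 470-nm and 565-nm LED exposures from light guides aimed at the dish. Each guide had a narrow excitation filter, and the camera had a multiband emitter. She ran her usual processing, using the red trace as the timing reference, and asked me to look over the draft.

The timing reference needs checking before any phase is reported. A 565-nm LED built around a phosphor has an additional emission peak at about 425 nm, and a narrow passband does not guarantee blocking that far away. Any violet reaching the islets excites the cAMP sensor during the calcium exposure, and her emitter passes the green light. The reference would then contain some of the signal being timed against it, which can favor apparent synchrony and reduce calcium ΔF/F.

I would ask her to fit a 450-nm longpass to the 565-nm guide, then image islets expressing the cAMP sensor alone with and without it. A fall larger than the filter's ordinary transmission loss demonstrates leakage, in which case the glucose runs need repeating with the filter fitted. Many sensors respond only weakly under violet light, so the distortion cannot be predicted, although even steady green fluorescence dilutes the red response.

Any unmixing should wait until then. The correction F470 − C × F565, with C measured from red protein alone, presumes that F565 is clean.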